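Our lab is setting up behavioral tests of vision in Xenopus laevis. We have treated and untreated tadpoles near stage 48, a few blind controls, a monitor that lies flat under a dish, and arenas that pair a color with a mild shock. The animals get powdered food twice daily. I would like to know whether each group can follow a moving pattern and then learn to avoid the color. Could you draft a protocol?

Build the protocol around a 24-hour fast before the pattern test. Keeping your normal meals going seems safest, but full tadpoles often sit still, and you can only score direction in a swimmer. Calling the still ones failures understates vision, and excluding them costs you sample size.

1. End the last meal for every group 24 hours before testing. Transfer the animals to clean medium, since they filter whatever food remains suspended. Give nothing more until the test is over, even that morning.
2. Put three to five tadpoles in a 15 cm dish without food. Display triangles circling beneath the rim at about 18 degrees per second, roughly their swimming pace.
3. At 15 minutes, record each animal as clockwise, counterclockwise or other, meaning still, crossing the center or colliding.
4. Reverse the pattern, wait another 15 minutes and score again. Average the two fractions that swam with the pattern.
5. Feed immediately. A day or two of ordinary meals before training is a reasonable recovery period, although it is untested.
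6. For the color task, feed just beforehand and leave food in every arena throughout. Hungry tadpoles fail to learn, so this assay needs the opposite feeding state.

Read the treated group against both sighted and blind controls. Most sighted animals should follow, but blind ones circle randomly and can match the pattern a little under half the time. If following is poor, count motionless animals and look for leftover food before adjusting the display or concluding that sight is impaired.

Both feeding rules rest on practical experience, and neither the size of the benefit nor the ideal fast is known. Warmer animals may get hungry sooner than those kept at 16°C. Pilot the 24 hours at your own temperature and check that most tadpoles swim and remain healthy.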